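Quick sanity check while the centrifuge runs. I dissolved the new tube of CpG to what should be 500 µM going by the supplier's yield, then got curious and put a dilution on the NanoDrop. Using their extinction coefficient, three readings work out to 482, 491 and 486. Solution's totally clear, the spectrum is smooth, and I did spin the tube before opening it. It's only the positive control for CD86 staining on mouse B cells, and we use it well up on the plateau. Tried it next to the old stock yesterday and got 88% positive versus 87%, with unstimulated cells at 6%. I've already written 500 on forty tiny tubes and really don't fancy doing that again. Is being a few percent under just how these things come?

Yes, that's normal, so leave the labels alone. Your readings average 486 µM, about 3% under nominal, which is well within the combined uncertainty of the supplier's yield, your dilution and the NanoDrop. On the plateau that difference won't show, and 88% versus 87% confirms that the new stock works like the old one. Put the measured value and lot number in your notebook, keep the aliquots at −20 °C and carry on using it as 500 µM.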